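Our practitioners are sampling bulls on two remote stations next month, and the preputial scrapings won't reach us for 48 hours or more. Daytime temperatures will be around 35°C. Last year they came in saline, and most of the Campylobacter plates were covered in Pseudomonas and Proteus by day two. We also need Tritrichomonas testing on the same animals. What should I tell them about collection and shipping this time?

Tell them to drop the saline shipment and inoculate two media at the crush: Weybridge (Lander's) transport enrichment medium for Campylobacter, and an InPouch TF or modified Diamond's medium for Tritrichomonas. In warm saline, C. fetus dies while contaminants multiply.

I'd send these instructions with the kits:

1. Rest bulls from service for one to two weeks, and sample before any antibiotics.
2. Clip dirty preputial hair and wipe the opening dry, without disinfectant. Use fresh gloves and a new scraper or pipette for each bull.
3. Scrape near the fornix 20 to 30 times. Repeat if the sample contains faeces or much urine.
4. Rinse into about 5 mL of sterile PBS and let it settle briefly. Put 1 mL of supernatant into the transport medium and 0.5 to 1 mL of sediment into the pouch, with both media at room temperature.
5. Chill the remainder and ship it separately for PCR.
6. Keep inoculated media dark and at about 18 to 30°C, in an insulated box with room temperature gel packs and a logger. Never ice them or leave them in a parked vehicle.
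7. Record bull ID and collection time, and dispatch early in the week.

On arrival, incubate the transport medium at 37°C for three days. Subculture onto Skirrow agar and also through a 0.65 µm filter laid on blood agar for 30 to 60 minutes, which holds back most contaminants. Incubate microaerobically at 37°C for up to a week. Keep pouches at 37°C, examine them through day seven, and confirm positives by PCR because faecal trichomonads look similar.

If transit will exceed about 72 hours, make PCR the primary test for both organisms. Warn the stations now that clearing a bull usually takes three negative samples at least a week apart, so they can plan the musters.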